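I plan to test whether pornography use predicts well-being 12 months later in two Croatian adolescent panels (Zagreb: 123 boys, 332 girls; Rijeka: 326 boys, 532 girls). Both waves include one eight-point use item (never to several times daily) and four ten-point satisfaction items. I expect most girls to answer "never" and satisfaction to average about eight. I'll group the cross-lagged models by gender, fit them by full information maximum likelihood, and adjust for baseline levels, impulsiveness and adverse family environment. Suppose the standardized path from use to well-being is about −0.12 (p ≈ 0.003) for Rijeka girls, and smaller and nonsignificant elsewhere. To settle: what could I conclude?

If this result misled you despite sound model checks, the likeliest cause would be reading stable differences between girls as change caused by use. One baseline score only partly captures enduring well-being. As a rough illustration, a persistent correlation of −0.2 with use and a well-being stability of 0.5 could produce a path near −0.10 without any effect. Your covariates reduce that possibility, but two waves cannot remove it. It is a realistic threat to a causal claim, although it leaves prediction intact.

The skewed responses could also mislead. With most girls answering "never" and satisfaction near the ceiling, a few unhappy frequent users could carry the slope. However, your implied standard error of 0.04 would have to grow by half to lose significance. That is possible but not my expectation with 532 girls, and a bootstrap interval and an any-versus-never comparison would check it.

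Finally, one significant group does not establish a group difference. Your result survives correction for four tests (p ≈ 0.012), but standard errors elsewhere would be roughly 0.05 to 0.09, so those groups could share a modest negative association.

You could conclude that more frequent reported use predicted slightly lower well-being a year later among Rijeka girls, after your adjustments, and that this was not confirmed in Zagreb girls or in boys. It probably reflects mainly some use versus none. Report all four intervals, avoid claiming harm, and claim gender or city differences only if direct comparisons of the paths support them.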